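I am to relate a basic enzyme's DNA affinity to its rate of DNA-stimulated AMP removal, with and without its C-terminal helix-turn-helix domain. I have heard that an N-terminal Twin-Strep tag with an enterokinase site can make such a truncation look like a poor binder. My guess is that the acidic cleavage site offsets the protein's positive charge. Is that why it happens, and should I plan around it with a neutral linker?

The effect is real in one enzyme of this type: the tag costs the truncation affinity for short DNA without similarly affecting full-length protein. My explanation is only a candidate. Charge could matter, or the tag could cover a second binding surface, and neither has been demonstrated. A neutral linker would thus be an experiment in itself, and I can't count on it as a cure.

Untagged proteins avoid the issue whatever its cause. I'll purify both identically, free of nucleic acid, and follow anisotropy of 20, 40 and 60 bp labelled duplexes at 1 nM. I need the series because that enzyme's untagged truncation trails full length only on the longer probes.

Rates need their own measurement. The same truncation removes AMP roughly five times more slowly despite gripping short DNA well. Also, with DNA far above the Kd, going beyond 20 bp gives that enzyme no extra stimulation, so tighter binding needn't mean faster turnover.

If we move into cells, I'll try tags at each terminus. For now, I'll skip the linker redesign and measure affinities and DNA-saturated rates on the same untagged preparations.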